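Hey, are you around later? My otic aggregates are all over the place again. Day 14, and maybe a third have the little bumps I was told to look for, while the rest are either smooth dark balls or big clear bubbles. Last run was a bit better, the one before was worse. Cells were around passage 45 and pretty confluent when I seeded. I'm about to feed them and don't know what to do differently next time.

My best bet is the confluent starting culture, which can make the response to BMP4 uneven. Smooth dark balls usually mean neural tissue from too little BMP signal, while clear bubbles suggest surface ectoderm from too much. Feed as normal today and keep the bumpy ones separate. Give the rest until day 18 to 20, since vesicles can appear late.

Next time, seed at 70 to 80% confluence from colonies with no differentiated patches. Count carefully (about 3,500 to 5,000 cells per well is typical for human lines) and remix the suspension often.

The next suspect is the BMP4 itself, especially if you've changed lot or supplier, since potency varies. Use a fresh aliquot and try 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL on one plate. On day 3, before they get too dense, measure the outer epithelium on ten aggregates per dose. Aim for about 36 µm (more BMP4 makes it thinner). That target is for 3,500-cell aggregates and may not hold in every lab, so keep several doses to day 21 and check which gives otic vesicles. Uneven Matrigel can also cause mixed results, so mix it into ice-cold medium.

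To tell these apart, photograph the aggregates at day 0. Uneven sizes point to seeding, whole plates leaning one way point to BMP4, and a pattern following pipetting order suggests poor mixing. Staining for PAX8, SOX10 and E-cadherin will check that the bumps are otic.

Passage 45 alone wouldn't worry me, but if the next run is no better, thaw an earlier vial and check mycoplasma and karyotype.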